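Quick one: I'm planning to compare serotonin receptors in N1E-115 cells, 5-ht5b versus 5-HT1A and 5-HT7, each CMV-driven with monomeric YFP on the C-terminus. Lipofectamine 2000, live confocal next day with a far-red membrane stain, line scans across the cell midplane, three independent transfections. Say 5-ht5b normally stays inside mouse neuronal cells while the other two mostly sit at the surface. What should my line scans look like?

Midplane line scans work best in cells thick enough for an optical section to separate the edge from the interior. N1E-115 cell bodies are generally large and rounded, so they meet that requirement, provided the lines avoid neurites and flattened margins. They are also mouse cells of neuronal lineage, making them a reasonable host for the stated trafficking behaviour.

The method further assumes that the tagged, overexpressed receptor travels like the native one. A C-terminal YFP could mask a sorting signal, but such fusions usually preserve the broad distribution of GPCRs, and monomeric YFP avoids tag-driven clustering. Strong CMV expression could saturate retention of 5-ht5b or leave some 5-HT1A and 5-HT7 in the ER and Golgi. To erase the contrast, either effect would have to relocate most of the receptor in most cells. Some internal signal, especially in the brightest cells, is much more likely than that.

The far-red stain should therefore give two sharp peaks where each line crosses the cell boundary. For 5-HT1A and 5-HT7, YFP should peak at those same positions, with lower signal between them and occasional perinuclear or vesicular bumps. For 5-ht5b, YFP should show little or no enrichment at the membrane peaks, with irregular peaks or humps inside them where the line crosses intracellular compartments. All three should dip over the nucleus, and the edge-to-interior ratio should be clearly lowest for 5-ht5b.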